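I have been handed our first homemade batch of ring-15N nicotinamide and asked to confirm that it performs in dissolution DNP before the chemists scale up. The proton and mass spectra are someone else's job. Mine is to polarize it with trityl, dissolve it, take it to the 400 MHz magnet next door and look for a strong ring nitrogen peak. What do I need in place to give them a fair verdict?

I need a blank spectrum to mean something, and with our everyday neutral buffer it might not. On one setup at least, nicotinamide's ring signal vanishes in transit at pH 7.5–8 and survives at pH 12–13. Commercial natural-abundance material suffers the same loss, so I could end up blaming a perfectly good synthesis. Heavy water and a carrying magnet don't save it there either.

I'll therefore make pH 13 medium in plain water, using 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH, and dissolve about 50 mg of sample in 4 mL. I'll acquire without adding acid, because neutralizing would throw away around four fifths of the polarization for no purpose. Base slowly turns nicotinamide into nicotinate, so the purity measurements need untouched powder.

Not every lab sees this loss, so I'll also run a neutral twin with identical EDTA, volume, path and timing, and measure both final pH values. If it is usable and at least as strong, neutral can be our routine. I'll run the basic sample first and won't reject the batch on a neutral blank.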